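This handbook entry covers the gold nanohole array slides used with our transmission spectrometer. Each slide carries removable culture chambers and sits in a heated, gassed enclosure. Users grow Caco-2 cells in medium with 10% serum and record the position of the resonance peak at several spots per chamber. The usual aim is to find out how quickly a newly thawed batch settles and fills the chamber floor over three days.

The peak responds only to material very near the metal, just as on nanocup plates. Bare gold with serum therefore wastes signal, because Caco-2 cells grip it poorly. Start with polyethyleneimine (PEI), whose positive charge usually gives better attachment and signal than bare gold, poly-L-lysine or collagen IV.

1. Measure the chamber floor. The amounts below are for a 96-well format and must be scaled by area, taking a standard well as about 0.32 cm².
2. Coat with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Treat blanks identically, because the film itself shifts the peak.
3. Give two washes of sterile water, since PEI left in solution is toxic.
4. Add warm medium with any test substance, let it equilibrate, and record the cell-free spectrum. An earlier baseline would count coating and medium as cells.
5. Replace it with 20,000 cells in 100 µL of identical medium, or roughly 60,000 per cm². Do not halve this to leave growing room, as the signal becomes sparse.
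6. Record every 15 minutes for 72 hours to capture both attachment and growth.
7. Confirm the peak's response with sucrose standards, and subtract the mean cell-free shift at each time point to remove drift. Track the corrected shift and the fraction of spots above background.
8. Check that blanks remain flat, and inspect any plateau by microscopy or crystal violet. A plateau need not mean full coverage, and coverage does not establish tight junctions.

These settings derive from one cell line on nanocups, and reports from other labs are mixed. Before routine use, compare coatings with bare slides and vary PEI and density, including higher densities. Adopt the lowest PEI concentration giving a saturated, reproducible signal with healthy cells. Add uncoated chambers when comparing treatments, whose effects PEI might mask, and use matrix protein when studying matrix-specific adhesion.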